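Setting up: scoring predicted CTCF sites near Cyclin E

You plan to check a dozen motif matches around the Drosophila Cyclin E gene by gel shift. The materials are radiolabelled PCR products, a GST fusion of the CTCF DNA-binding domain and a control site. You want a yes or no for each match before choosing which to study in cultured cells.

**How blank lanes arise.** A probe runs free either because CTCF cannot bind it in that buffer or because the preparation fails to reveal binding. In the Bithorax complex, the 11-finger fusion shifts only some of the sites detected by the same mass of whole protein. Whether this carries over to Cyclin E is an open question, so leave domain-only blanks unscored even if your control shifts.

**What to do.** Switch to full-length GST-CTCF, trying 0.2 μg first. Incubate with 150–250 bp probes for 15 minutes at room temperature in PBS (pH 7.4) containing 5 mM MgCl2, 1 mM ZnCl2, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/μl poly(dI-dC). Separate on 3.5% native polyacrylamide in TAE for 3 hours at 12 V/cm and 4 °C.

**How to score.** Verify that the control site shifts and that GST-only and unrelated-probe lanes are clear. Record unshifted matches as negative for these conditions. Take those that shift, now shown to bind in vitro, forward to ChIP in your cells.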